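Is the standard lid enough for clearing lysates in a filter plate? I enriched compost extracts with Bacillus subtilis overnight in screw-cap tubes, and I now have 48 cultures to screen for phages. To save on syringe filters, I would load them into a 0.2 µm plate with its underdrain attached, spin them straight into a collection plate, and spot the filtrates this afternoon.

Yes, the lid is fine. Adhesive PCR film becomes necessary when hosts incubate for hours in wells whose exposed membranes rest on a sample. Unsealed wells then lose liquid that the reservoir fails to replace, and phage recovery suffers. Your enrichment has already finished in capped tubes, and the plate will hold it for only minutes. Load the wells, put the lid on, balance the rotor, and spin at 2,000 × g for 10 minutes. Spot as planned, expecting yields within about twofold of what syringe filters would give.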